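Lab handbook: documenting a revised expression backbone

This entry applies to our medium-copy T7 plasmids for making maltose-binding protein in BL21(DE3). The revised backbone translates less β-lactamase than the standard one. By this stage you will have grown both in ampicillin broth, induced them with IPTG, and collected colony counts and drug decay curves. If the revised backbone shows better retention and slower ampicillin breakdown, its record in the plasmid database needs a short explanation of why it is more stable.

Do not enter "longer selection" on the strength of those data. A weaker marker also costs the cell less, and the entire improvement can appear in broth that never contained ampicillin.

1. Set up both backbones with and without ampicillin, each with and without IPTG. The antibiotic-free flasks matter most, because they alone show what happens when selection cannot act. Wash the inocula to avoid carrying drug over. The uninduced flasks show whether production drives the loss.

2. Sample at induction, every two hours through the day, and next morning. An overnight sample alone can hide the difference, since plasmid-free cells may dominate both cultures by then.

3. Plate on selective and plain agar, and divide the first count by the second after correcting for dilution. This is retention. Confirm that the selective plates kill the empty host and recover each construct fully. The revised marker may need 20 µg/mL, because 100 µg/mL can kill carriers and mimic loss.

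4. Calculate revised retention minus standard retention for each condition and time. Similar gains with and without ampicillin mean that longer selection does not explain the improvement. A gain that falls or disappears without ampicillin supports a contribution from selection.

5. Measure when the drug drops below the host's minimum inhibitory concentration, and compare that with the induction time. Selection cannot suppress competitors once the drug is spent. Do not project this time from a half-life, which can mislead in either direction.

6. Record a gain that survives without drug as "independent of selection, probably through lower marker burden." Keep the word "probably," because burden is inferred and growth rates may look identical. Until the control is done, list burden as the leading hypothesis and drug stability separately.

7. Note the protein and harvest time. Loss may only be delayed, yield may not rise, and another protein, especially one that aggregates, may show no benefit.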